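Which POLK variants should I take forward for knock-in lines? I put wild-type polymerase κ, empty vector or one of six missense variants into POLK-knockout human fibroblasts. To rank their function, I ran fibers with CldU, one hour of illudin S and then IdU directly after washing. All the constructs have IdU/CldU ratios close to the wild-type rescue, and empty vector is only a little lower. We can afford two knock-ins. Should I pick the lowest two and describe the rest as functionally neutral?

Do not choose or classify any yet. If empty vector looks almost like full rescue, your assay cannot tell a dead polymerase from a working one, and the lowest two may just be noise.

The first thing to suspect is that IdU went in too early. Replication slows progressively in tolerance-deficient cells over the hours following illudin S removal, most likely because the drug needs reducing before it attacks DNA. Remeasuring your slides cannot recover an effect that had not yet developed.

Repeat the experiment with a delay. Begin with a drug-free, 30-minute pulse of 25 µM CldU. Wash, and expose the cells to 50 ng/ml illudin S for an hour. Wash again and **return them to the incubator for three hours in ordinary medium**. Only then add 250 µM IdU for 30 minutes, followed by a cold PBS wash and harvest. Run a vehicle dish for every construct on the same clock.

Stop selecting for connected tracks. Many forks will have moved far away, ended or newly started between pulses, and that is an acceptable price for seeing the phenotype. Collect lengths for each color independently, inspect the distributions, and take the ratio of the IdU median to the CldU median for each dish. Vehicle values should be about one. Wild-type rescue may stay there even with drug, so empty vector is your check that the treatment worked.

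Before running the whole panel, try just those two lines at zero, one and three hours after washout. Use the first time at which they clearly diverge, since three hours is a lightly tested starting point. Do not leave them overnight, as collapsed forks could distort the ranking.

Then rank the variants across independent repeats, checking that expression is comparable. Those resembling empty vector are your strongest knock-in candidates. Those resembling wild type can be described as showing no detectable defect in this assay.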